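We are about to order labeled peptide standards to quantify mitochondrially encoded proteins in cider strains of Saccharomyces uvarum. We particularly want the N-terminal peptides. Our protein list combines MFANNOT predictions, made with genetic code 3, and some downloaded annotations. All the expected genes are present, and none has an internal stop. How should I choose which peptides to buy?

Rebuild the protein list before ordering, because some of those N-terminal peptides may not exist. Code 3 lets MFANNOT begin a gene at an AUA in the AT-rich DNA ahead of the real AUG. This adds residues without disturbing the frame, so both of your checks would pass.

Rerun the assemblies with `-g 4` and keep only the coordinates. Extract the coding exons, join them and translate with code 3. That last step matters for peptide masses, since code 4 would substitute leucine for threonine at CUN and isoleucine for methionine at internal AUA codons. Curate the downloaded entries the same way.

Next, align the old and new proteins with curated homologs. An old overhang that begins at AUA before the conserved methionine is probably an artifact, and you should drop peptides that depend on it unless you have direct evidence of initiation there. Confirm AUG starts and exon junctions as well.

Then digest the corrected proteins computationally and select unique peptides of suitable length, allowing for known processing such as removal of the Cox2 leader.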